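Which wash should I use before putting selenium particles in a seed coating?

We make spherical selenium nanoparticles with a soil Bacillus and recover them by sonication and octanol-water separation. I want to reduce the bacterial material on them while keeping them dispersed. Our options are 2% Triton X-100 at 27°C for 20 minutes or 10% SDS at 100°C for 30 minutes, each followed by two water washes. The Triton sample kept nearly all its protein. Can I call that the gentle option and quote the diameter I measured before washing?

Quoting the old diameter could pass off clumps as well-dispersed particles. Triton usually removes little protein or carbohydrate from the natural, lipid-rich cap, yet it can cause more aggregation than boiling SDS, which removes most of the protein. It may disturb a stabilizing inner layer, although that is unproven.

SDS is no guarantee either. Diameter may stay about the same or climb as cap is lost, even for one strain, and nobody knows why.

Divide three independent batches into untreated, Triton and SDS portions, wash them identically, and measure each in triplicate. Pellet and resuspend the particles, then assay their lipid, protein and carbohydrate per milligram of dry material, testing the supernatant separately. The fraction removed is 1 − treated/untreated.

Separately, measure hydrodynamic diameter, polydispersity and zeta potential in water. Look at several electron microscopy fields too, because light scattering gives unreliable diameters when the distribution is very broad.

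Findings are mixed between laboratories, so let this check on your own Bacillus particles decide which wash you use.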